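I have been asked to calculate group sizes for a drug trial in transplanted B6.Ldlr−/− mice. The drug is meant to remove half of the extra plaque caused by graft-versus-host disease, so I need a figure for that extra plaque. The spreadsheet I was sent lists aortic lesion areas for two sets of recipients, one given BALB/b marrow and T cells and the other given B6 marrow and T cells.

Most people would subtract the B6 mean from the BALB/b mean. But BALB/b marrow brings macrophages from a plaque-resistant strain, which could shrink or reverse that difference. I need a pilot comparing BALB/b marrow with and without T cells. I will subtract the marrow-only mean from the mean with T cells and power for half that gap. A matching B6 pair will only check that mismatch is required. Since laboratories report mixed results, I should also compare the marrow-only groups to see how much donor matters here.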